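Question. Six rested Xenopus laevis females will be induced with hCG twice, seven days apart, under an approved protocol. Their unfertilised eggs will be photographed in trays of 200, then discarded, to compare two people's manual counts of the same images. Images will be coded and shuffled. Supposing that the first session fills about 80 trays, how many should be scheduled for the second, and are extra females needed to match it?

Model answer. The counters might be influenced by knowing which tray they were seeing, but coding and shuffling prevent that.

Collecting twice from the same donors raises a different issue, since numbers can persist while the functional share declines. Rested laevis re-induced after a week lay about as many eggs, but cleavage may fall to around two-thirds of its earlier proportion, for unknown reasons and on weaker evidence. Anyone needing embryos would allow 1.5 times the eggs.

These eggs, however, are never inseminated. They may well be less fertilisable, but an egg that couldn't cleave is still an object to count. Only yield matters, and yield is expected to hold. Schedule about 80 trays again, with the same six females and no extras.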